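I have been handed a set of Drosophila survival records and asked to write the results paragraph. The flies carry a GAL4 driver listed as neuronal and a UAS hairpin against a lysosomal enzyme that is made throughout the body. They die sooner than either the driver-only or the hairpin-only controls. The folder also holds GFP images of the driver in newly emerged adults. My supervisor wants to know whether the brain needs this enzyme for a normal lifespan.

Ordinarily I would name the tissue from the driver's label, but that assumes a pattern seen in young flies lasts for months. I know it can fail in worms. There, "neuronal" rab-3 transgenes can express in the intestine from around adult day 5, and rab-3p::sid-1 can allow gut RNAi, so a lifespan change could come from either tissue or both.

That does not show that my fly driver drifts, so I need to look. Neither parental control helps, since each lacks knockdown everywhere.

I will image driver-controlled GFP in young, middle-aged and old flies, including gut, fat body and muscle, with age-matched flies lacking GFP for background. Faint expression could still silence a gene, so my priority is measuring reporter knockdown in those tissues in old flies, against controls without the driver.

If another tissue shows silencing, I will target the enzyme there directly. Similar early death would offer an alternative explanation, while normal survival with confirmed knockdown would favor neurons. Meanwhile, my paragraph will say "required in driver-expressing cells."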